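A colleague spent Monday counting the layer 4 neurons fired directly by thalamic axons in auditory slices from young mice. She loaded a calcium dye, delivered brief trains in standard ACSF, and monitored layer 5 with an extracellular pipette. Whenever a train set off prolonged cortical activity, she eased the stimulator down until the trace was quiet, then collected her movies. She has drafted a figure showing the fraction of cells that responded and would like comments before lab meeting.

Her fraction is probably too low. A few excitable deep cells seem able to ignite UP states, the prolonged activity she avoided, before most direct targets reach threshold. Quieting the trace with the dial therefore sacrifices those targets too. This ordering is not firmly established, and a current series would show whether her slices share it.

She should repeat the count at an intensity where four pulses at 40 Hz reliably trigger UP states in standard ACSF but never in high-divalent ACSF (4 mM CaCl₂, 4.2 mM MgCl₂, no phosphate or sulfate). The early field potential must match between solutions, showing that thalamic drive remains.

The figure should come from the high-divalent condition, using the mean of at least nine trials and a ΔF/F cutoff of three baseline standard deviations across roughly 130 ms. Washout should restore the bursts. Calling responders monosynaptic also requires patching some (latency below 10 ms, jitter below 1 ms) and excluding any that persist in CNQX plus APV. Her legend should acknowledge that raised divalents can conceal direct responders.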